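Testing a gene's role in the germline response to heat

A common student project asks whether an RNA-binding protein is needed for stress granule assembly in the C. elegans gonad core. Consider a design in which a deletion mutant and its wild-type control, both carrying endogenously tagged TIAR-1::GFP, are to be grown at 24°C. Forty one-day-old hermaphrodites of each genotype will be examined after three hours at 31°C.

A defect can be detected only if the control responds. Although germline reporters are customarily grown warm to limit silencing, rearing at 24°C leaves under a tenth of wild-type animals with large core granules after this treatment. At 20°C, roughly nine tenths form them. The warm design would make even an essential assembly factor hard to distinguish from an irrelevant one.

The usual checks give false reassurance, as somatic hsp-16.2 is induced normally and oocytes can still form granules. The suppression probably arises from a change confined to the core.

Raise both genotypes at 20°C from hatching, a temperature at which the knock-in is visible. Immerse adults on sealed, seeded plates at 31°C for three hours, keeping unheated controls at 20°C. Image immediately, since about four hours of recovery erases the response. Score coded cores for large, small or no granules, and tally oocytes apart.

Attribute a defect to the deletion only when wild-type animals raised beside it at 20°C mostly form large core granules.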